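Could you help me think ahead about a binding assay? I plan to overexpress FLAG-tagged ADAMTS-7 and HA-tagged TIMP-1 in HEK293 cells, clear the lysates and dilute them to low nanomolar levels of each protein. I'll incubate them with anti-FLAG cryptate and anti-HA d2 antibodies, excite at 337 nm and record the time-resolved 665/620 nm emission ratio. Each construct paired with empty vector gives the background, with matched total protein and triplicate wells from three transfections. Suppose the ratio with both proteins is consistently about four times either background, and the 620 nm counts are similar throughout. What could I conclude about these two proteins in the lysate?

The time-resolved 665 nm signal arises when a d2 acceptor lies within roughly 10 nm of an excited cryptate. The delay removes most lysate fluorescence and directly excited acceptor emission. Similar 620 nm counts argue against a ratio inflated by donor quenching, and are compatible with real transfer involving a small fraction of donors.

Chance proximity is far too rare to explain the result. At 10 nM, molecules are roughly half a micrometre apart, and only a few donors in 100,000 would have an acceptor within range. Concentrations would need to be orders of magnitude higher. Antibody cross-reaction is also a poor explanation, since each background contains both antibodies and one tagged protein, and FLAG and HA have no appreciable affinity for each other. Without association, the combined sample should give at most about the sum of the backgrounds, well short of fourfold.

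The remaining question is what holds the proteins together. Both are secreted, disulfide-rich proteins, so lysates include immature forms that could share a chaperone or a small aggregate. Clearing and dilution reduce this possibility, although the assay cannot distinguish a bridged complex from direct contact. That limits the interpretation without undermining the proximity measurement.

The result would be good evidence that tagged ADAMTS-7 and TIMP-1 associate in a common complex in the lysate. It would not establish direct binding, affinity or protease inhibition. Competition by untagged TIMP-1 and an unrelated HA-tagged secreted protein would strengthen the case for specificity, while purified proteins would test directness.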